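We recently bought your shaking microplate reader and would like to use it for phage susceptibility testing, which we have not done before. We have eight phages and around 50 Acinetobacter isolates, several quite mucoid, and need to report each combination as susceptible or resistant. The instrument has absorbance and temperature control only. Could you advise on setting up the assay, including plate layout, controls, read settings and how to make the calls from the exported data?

Absorbance and temperature control are all you need to compare growth with and without phage. On a clear, flat-bottomed 96-well plate, give each isolate one row, with the eight phages in columns 1 to 8, untreated controls in 9 to 11 and a broth blank in 12. Fifty isolates take seven plates per replicate. Include each phage on its propagation host and in broth alone with every batch, and aim for three independent runs.

Use 180 µl of log-phase culture diluted to about 10^6 CFU per well, plus 20 µl containing 10^6 PFU, or buffer for controls. LB with 5 mM magnesium is suitable. Read OD600 every 10 minutes for 16 to 18 hours at 37°C, shaking between reads, with a prewarmed lid to limit condensation.

After export, subtract the blank and calculate the area under each curve. Percentage inhibition is 100 × (1 − treated area/control area). There are no standard breakpoints, but a reasonable starting rule over the first eight hours is susceptible above 50%, resistant below 20% and retest between. Record later regrowth separately. Define resistant in your report as "no growth suppression", since a phage can replicate without changing the curve.

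Check these cutoffs on about ten isolates by spotting phage dilutions on lawns and looking for individual plaques, and check borderline calls the same way. Mucoid isolates can clump or form pellicles that mask lysis, so inspect their wells, use only readings before clumping and look for plaques when curves are erratic. Some Acinetobacter phages infect in broth without plaquing, so where you need to rule out infection, grow the isolate with 10^4 PFU/ml for three days, transferring 1:100 daily, and titre on a host that gives plaques. Titres well above phage-only and isolate-only controls show replication.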